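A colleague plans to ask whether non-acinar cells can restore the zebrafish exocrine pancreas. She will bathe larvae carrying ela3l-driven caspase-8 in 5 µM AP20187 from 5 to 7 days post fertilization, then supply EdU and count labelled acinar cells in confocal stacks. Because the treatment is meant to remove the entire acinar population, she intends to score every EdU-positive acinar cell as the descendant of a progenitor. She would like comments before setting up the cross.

The treatment dates need to change. At that age, roughly one part in twenty of the acinar tissue comes through the ablation, and proliferating acinar cells are back soon afterwards. A dividing survivor takes up EdU just as a progenitor's descendant does, so her counts could not distinguish them.

The same exposure begun on day 7 removes virtually all the tissue. She should then expect very few proliferating acinar cells until about six days after washout. Sampling at 0, 2, 4, 6 and 8 days after washout, each time following 48 hours of EdU, will cover both the pause and the recovery. She can document the loss at the two-day and four-day points by dividing reporter volume by that of age-matched controls.

A few ptf1a-positive, ela3l-negative cells will persist in the pancreatic head. They are the likely source of new tissue, but naming the source takes lineage tracing, since rare acinar survivors could contribute. I recommend that she add a lineage label and give the 5 µM AP20187 from day 7 to day 9.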